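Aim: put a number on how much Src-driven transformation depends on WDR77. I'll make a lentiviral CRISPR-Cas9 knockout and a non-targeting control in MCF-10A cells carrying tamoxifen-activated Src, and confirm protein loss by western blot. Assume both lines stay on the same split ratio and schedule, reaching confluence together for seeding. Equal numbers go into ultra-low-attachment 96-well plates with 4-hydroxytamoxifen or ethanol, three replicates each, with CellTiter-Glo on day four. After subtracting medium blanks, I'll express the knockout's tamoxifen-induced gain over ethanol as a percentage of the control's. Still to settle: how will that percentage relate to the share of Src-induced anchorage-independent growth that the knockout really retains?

WDR77 partners PRMT5, so my first concern would be that losing it slows growth generally, which would shrink the tamoxifen gain without any particular effect on transformation. Your lines, however, reach confluence together on the same splits. A defect large enough to halve a four-day yield would be obvious over those passages, so it is unlikely to contribute much.

The other question is whether ATP tracks growth. Src can alter cell size and metabolism, but a proportional change shared by both lines largely cancels when induced growth is well above baseline. Serious distortion would require a sizeable knockout-specific change in ATP per cell or in its extraction from aggregates, and nothing here suggests one. Thorough lysis and readings within the linear range should suffice. Subtracting each line's ethanol signal also accounts for its Src-independent survival.

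Your percentage should therefore approximate the share of Src-induced anchorage-independent growth retained, measured as net viable cell mass over four days. If the control rises from 100 to 500 units and the knockout from 100 to 220, report about 30% retained and 70% lost with WDR77 knockout.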